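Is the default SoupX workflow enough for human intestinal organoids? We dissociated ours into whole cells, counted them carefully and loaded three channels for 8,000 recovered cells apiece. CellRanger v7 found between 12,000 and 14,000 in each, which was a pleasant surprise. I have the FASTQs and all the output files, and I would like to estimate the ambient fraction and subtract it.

**Accepted answer:** Redo the calling with `--force-cells=9600` for every channel whose log-UMI histogram shows a separate low mode. That is your expected recovery multiplied by 1.2. Setting `--expect-cells` won't substitute, because it imposes no ceiling.

Your bonus cells are probably empty droplets or damaged cells. SoupX gauges contamination from marker transcripts in clusters that shouldn't express them, and empty droplets look almost entirely contaminated. Including them can make the estimate several times too large, so subtraction would erase real expression.

The ceiling does most of the work. After applying it, look for a smaller but still visible low mode, and go higher if none remains. Choose a UMI cutoff in the dip separately for each channel. Use a quick clustering to examine what falls beneath it, keeping only groups with markers of their own. If such groups exist, forcing may be discarding real cells too.

Finally, recluster and run `autoEstCont` using the untrimmed raw matrix as background. This remedy hasn't been widely tested, so try 9,000 and 10,500 as well. Apply `adjustCounts` once the estimate holds steady, and revisit the calls if it is far above 10%.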